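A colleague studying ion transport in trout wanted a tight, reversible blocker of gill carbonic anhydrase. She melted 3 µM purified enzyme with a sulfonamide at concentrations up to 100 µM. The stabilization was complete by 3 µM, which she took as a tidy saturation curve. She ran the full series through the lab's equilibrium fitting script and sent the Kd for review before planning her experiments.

Her Kd probably makes the blocker look weaker than it is, perhaps by an order of magnitude. Unlike occupancy, melting temperature should go on increasing after the sites fill. A halt at 1:1 may mean that the complex dissociates too slowly to equilibrate, yet her script treats all that surplus ligand as necessary for the shift.

She should measure active enzyme, add doses from 1.5 to 6 µM, and refit the depletion model through just the blank and the first fully shifted sample. At that sample's Tm, Kd equals Lt/(Ku − 1) − Pt/(2Ku), with Lt and Pt the total ligand and enzyme and Ku the unliganded enzyme's unfolding constant. The binding enthalpy then converts this to her working temperature.

Support for this treatment comes from a different carbonic anhydrase, so she must check it. I would loosen binding at pH 5, redetermine the unfolding parameters, and compare Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))] between conditions. She needs her sulfonamide's pKa (pKs) and the trout enzyme's own zinc-water pKa (pKz). Without agreement to about twofold, the number remains provisional.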